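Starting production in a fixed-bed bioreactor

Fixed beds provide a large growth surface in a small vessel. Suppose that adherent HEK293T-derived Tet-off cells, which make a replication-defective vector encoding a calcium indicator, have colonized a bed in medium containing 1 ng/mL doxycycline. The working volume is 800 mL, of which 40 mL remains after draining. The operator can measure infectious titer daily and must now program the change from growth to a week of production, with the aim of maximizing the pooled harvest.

The telling detail is that only one twentieth of the liquid stays in the vessel, and it contains very little doxycycline to begin with. After refilling, the concentration is:

Initial concentration × holdup volume / (holdup volume + fresh volume).

Adding 760 mL to the retained 40 mL gives 0.05 ng/mL. A second exchange gives about 0.0025 ng/mL, although neither figure counts drug held by cells. Ordinary medium changes are therefore enough for induction, and the program should contain no rinse cycle.

Flushing the bed can look attractive because it may produce a tall peak in the first few harvests. Output can then fall severalfold, whereas an unflushed bed generally produces more steadily. Over many days, washing tends to give lower and less consistent totals. Disturbance of the weakly attached cells is the probable reason, but it is not a complete explanation, since titer can drop steeply with little shedding.

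The run is conducted as follows.

1. Inoculate at about 20,000 cells/cm², without poly-L-lysine coating, and allow 96 hours of growth with doxycycline.
2. Pump out the growth medium gently, passing neither buffer nor rinse medium through the bed.
3. Refill promptly at a low flow rate with warm, drug-free complete medium. Take 0.16–0.24 mL/cm² as a starting point, within the vessel's operating limits.
4. Resume circulation so that the whole bed is supplied.
5. Send the 24-hour medium to waste and refill.
6. Harvest and replace the medium at 48 hours and each day thereafter, until cell loss becomes substantial.

Assay every harvest for infectious titer and shed cells. Compare runs and fill volumes by summing titer × harvest volume and dividing by bed area, since additional medium may only dilute the product.

Bioreactor evidence is sparse and does not fix the size of the advantage. Matched, replicated runs with and without flushing are warranted for another cell line, much higher doxycycline, a process that needs only early harvests, or slow induction in an intact bed.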